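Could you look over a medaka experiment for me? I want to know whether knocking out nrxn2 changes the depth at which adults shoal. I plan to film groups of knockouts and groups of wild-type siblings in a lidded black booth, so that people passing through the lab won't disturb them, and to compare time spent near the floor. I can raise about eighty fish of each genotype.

Put half of those fish through an open-room recording. In adult zebrafish, enclosure shrinks or abolishes the bottom-dwelling of nrxn2 mutants and reveals surface-dwelling in nrxn1 mutants, with no evident shift in wild types. Cover might calm the bottom-dwellers, or the mutants might react unusually to light. Medaka need not behave the same way, but a negative result from the booth alone would leave your question open.

Divide each genotype into eight shoals of ten. Film four in the booth under constant overhead light, and four with the transparent tank uncovered in the middle of the lit room, at a quiet time. Use the same tank and water depth. After five minutes of settling, record ten minutes from the side. Score the upper, middle and lower thirds, since floor time can miss a preference for the surface.

Taking each shoal as one replicate, estimate the genotype gap in each setting and test whether the gaps differ. Report both, and describe the knockouts' depth as normal only if both confidence intervals exclude a difference that would matter.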